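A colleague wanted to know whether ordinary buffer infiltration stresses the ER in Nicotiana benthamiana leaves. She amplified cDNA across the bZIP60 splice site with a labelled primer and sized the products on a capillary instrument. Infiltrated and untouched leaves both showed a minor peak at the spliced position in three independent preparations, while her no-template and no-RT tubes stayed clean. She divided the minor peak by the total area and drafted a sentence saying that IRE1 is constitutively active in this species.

The draft sentence is not yet supported, because none of her controls shows what unspliced template does alone. Amplification through the bZIP60 double hairpin can produce a little spliced-size product without any splicing, and it would recur in every preparation. The evidence comes from Arabidopsis and the mechanism is unconfirmed, so she should test her own amplicon.

She should repeat the assay with leaf genomic DNA in replicate, approximating the cDNA's unspliced input and sharing its reagents, cycling and capillary run. Only signal more than three standard deviations above the genomic mean should count as detected. DTT-treated leaves should clear that threshold easily.

Her denominator also needs checking with template dilutions. If both peaks are linear, she can subtract the genomic fraction b from her sample fraction f and report 100 × (f − b) / (1 − b). If the major peak saturates, she should calibrate with serially diluted spliced RNA made in vitro, and report copies per microgram minus the equivalent genomic background.

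If nothing clears the threshold, neither treatment shows splicing above background, though lower activity is not ruled out.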